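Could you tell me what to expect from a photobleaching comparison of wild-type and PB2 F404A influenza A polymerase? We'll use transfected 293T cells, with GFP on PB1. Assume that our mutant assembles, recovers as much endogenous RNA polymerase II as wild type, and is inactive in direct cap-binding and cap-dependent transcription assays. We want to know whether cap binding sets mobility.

You are letting one mutant speak for one activity, which goes wrong if the substitution also loosens something else that holds the complex back. F363A, for instance, assembles but sheds most of its RNA polymerase II, probably contributing to its fourfold speed. F404A raises a different doubt, since its cap-dependent defect varies between laboratories.

Your assumptions answer both points: the host contact is intact, and the targeted activity is gone in your own construct. Those are the conditions under which the straightforward comparison works.

Expect both trimers to have an apparent diffusion coefficient a little above 0.1 µm²/s. Image every 0.4 seconds for about 30 seconds, in about 30 cells over three transfections. If the curves match, conclude that cap binding is probably not a major determinant of mobility.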